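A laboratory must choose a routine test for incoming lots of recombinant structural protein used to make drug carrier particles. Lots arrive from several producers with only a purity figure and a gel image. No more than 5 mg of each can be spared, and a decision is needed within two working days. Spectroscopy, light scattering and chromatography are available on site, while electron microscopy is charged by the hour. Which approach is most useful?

I would make a small test batch of particles from each lot, alongside a retained good lot, and compare size, zeta potential and drug uptake. Equally pure proteins can differ in folding, aggregation and nonprotein contaminants, and a trial batch shows whether those differences matter.

On day one, dissolve about 4 mg by your standard method and dialyse it overnight into the same buffer as the reference. On day two, check it by dynamic light scattering (DLS) for aggregates, then clarify it and scan from 240 to 350 nm. This gives the concentration, and a raised A260/A280 flags nucleic acid.

Make three 1 mg batches, keeping concentration, temperature and mixing fixed. Follow your production recipe, which for silk might be one volume of protein at 2.5 mg/ml into ten of 2 M potassium phosphate, pH 8. Wash the particles, measure size and zeta potential in one dilute buffer, and estimate uptake from the drug left in the supernatant, including a control without particles.

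Reasonable starting limits are diameter and uptake within 15% of the reference and zeta potential within 5 mV. Refine these once you have data from several good lots, and freeze the reference in single-use aliquots so that it doesn't drift.

Keep the last milligram for investigating failures. Size exclusion chromatography is best for oligomers and fragments, while circular dichroism or infrared spectroscopy shows changes in folding. Any of these could become a quicker screen if it proves to predict your particle results. Pay for electron microscopy only when qualifying a new producer or explaining an odd result, and add an endotoxin assay if the particles are going into cells or animals.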